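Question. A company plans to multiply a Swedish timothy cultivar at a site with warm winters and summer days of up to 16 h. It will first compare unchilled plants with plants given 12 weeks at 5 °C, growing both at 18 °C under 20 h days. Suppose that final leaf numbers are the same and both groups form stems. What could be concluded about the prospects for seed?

Model answer. The test observes accompaniments of the desired event, and does so under conditions unlike those of intended use. Accompaniments can be identical when outcomes differ, and a favourable test environment can conceal a requirement that matters elsewhere.

Seed depends on heads, and neither observation demonstrates them. Timothy can have few leaves without ever flowering, possibly because growth stalls or passes to side tillers. Unchilled northern plants also often extend stems whose apices remain vegetative. Even heads would not settle the matter here, because northern types can flower without cold at 20 h while requiring it at 16 h. The errors all favour declaring cold unnecessary, so the company could sow a field that yields almost no seed.

The cold requirement would therefore be undetermined. In timothy, equal leaf numbers cannot establish the absence of a vernalization response. The company should compare chilled and unchilled plants at 16 h and 15–20 °C, alongside known northern and southern checks. It should record heading dates and the proportion heading for about 100 days, and distinguish generative tillers from vegetative and merely elongating ones, by dissection if necessary. Only equally rapid and complete heading without cold, confirmed in a repeat, would justify calling the cultivar unresponsive at 16 h.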